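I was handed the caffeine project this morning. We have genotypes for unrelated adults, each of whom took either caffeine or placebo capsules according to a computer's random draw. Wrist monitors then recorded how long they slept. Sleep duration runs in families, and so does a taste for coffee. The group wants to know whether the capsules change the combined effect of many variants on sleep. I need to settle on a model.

Could this interaction run backward? With a heritable exposure, such as habitual coffee intake, it could, and robust errors wouldn't help. I would then put the exposure's polygenic score in the product, retain measured intake as a main effect, and test both directions. But a random draw chose these capsules, so neither genes nor sleep influenced them.

I'll use capsule assignment, E, directly. After estimating variant and variant-by-E weights in a discovery subset, I'll build additive and interaction scores in everyone else and fit sleep ~ S_add + E + S_int + S_int×E + covariates, testing the product with robust standard errors.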